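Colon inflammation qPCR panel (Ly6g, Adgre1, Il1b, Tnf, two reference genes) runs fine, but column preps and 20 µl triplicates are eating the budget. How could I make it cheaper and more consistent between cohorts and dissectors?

I would replace the columns with a TRIzol-type extraction and run 10 µl duplicates, which cuts master mix use by two thirds. Duplicates are enough if they usually agree within 0.3 cycles. Use 0.5 ml of reagent per 20 to 25 mg of tissue, treat with DNase, and reverse transcribe a fixed input, such as 1 µg. Dilute the cDNA so that you pipette at least 2 µl per well.

If these are DSS mice, add a lithium chloride precipitation, because carryover inhibits the enzymes. A tenfold cDNA dilution should shift Cq by about 3.3 cycles, and a smaller shift suggests inhibition. If you use probes, SYBR saves more, though a probe is worth keeping for scarce targets. Magnetic beads are a good alternative if phase separation varies between people.

For consistency, sampling usually matters most, since inflammation varies along the colon. Have everyone take the same full-thickness segment, say 1 to 2 cm from the anus, flush it, trim the fat and freeze it within a fixed time. Balance groups across dissectors and extraction batches.

I would also replace Ly6g with Csf3r or Cxcr2, checking a few samples against neutrophil elastase staining. Distal colonocytes express Ly6g strongly and proximal ones barely do, so it can shift with cutting position or epithelial loss, regardless of neutrophil numbers.

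Put an aliquot of one large pooled cDNA calibrator on every plate, keep thresholds fixed, and check that both references stay stable with inflammation. Before switching, run about eight samples with both protocols to confirm that the fold changes agree.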